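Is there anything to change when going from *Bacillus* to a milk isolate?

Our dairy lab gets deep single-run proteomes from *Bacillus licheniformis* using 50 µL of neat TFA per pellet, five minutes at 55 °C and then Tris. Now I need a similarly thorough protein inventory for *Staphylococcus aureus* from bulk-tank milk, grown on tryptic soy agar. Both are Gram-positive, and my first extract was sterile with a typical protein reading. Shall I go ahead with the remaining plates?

Switch to bead-beating unless peptide counts from this isolate justify TFA. Gram status, sterility and protein readings cannot establish depth, and *S. aureus* may give only around one-third as many peptides with your protocol.

Data on different isolates are scarce, so split one harvest into triplicates for each method. Beat in 2% SDS after heating, using 0.1 mm silica at 6.5 m/s for three 45-second pulses, then clean up by SP3 and digest. Match injection amounts and instrument settings, and search without match-between-runs. Stay with acid only if it identifies about as many fully cleaved peptides.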